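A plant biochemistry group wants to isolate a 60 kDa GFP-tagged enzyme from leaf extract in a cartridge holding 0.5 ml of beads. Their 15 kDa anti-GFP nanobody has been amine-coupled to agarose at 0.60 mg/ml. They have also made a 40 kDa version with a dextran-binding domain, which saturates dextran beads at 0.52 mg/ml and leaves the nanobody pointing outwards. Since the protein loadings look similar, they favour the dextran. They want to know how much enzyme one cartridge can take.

A protein assay weighs the anchor along with the nanobody, whereas binding depends on the number of nanobodies. Dividing each loading by the whole ligand's mass and multiplying by 1,000 gives 40 nmol/ml on agarose and 13 on dextran.

Each nanobody has one site, and only a fraction of the sites work. It follows that capacity in mg/ml equals density × efficiency × target kDa ÷ 1,000.

With provisional efficiencies of 0.5 for random coupling and 0.75 for anchoring, agarose gives 1.2 mg/ml and dextran about 0.6. Even perfect efficiency would bring the dextran to only 0.78 mg/ml. Its better orientation is unlikely to repay a threefold deficit in molecules.

The group should therefore start with agarose and load 1.2 × 0.5 ml × 0.8, or about 0.5 mg of enzyme.

These efficiencies are borrowed from streptavidin and may not suit this nanobody. To check, overload a cartridge for 30 minutes and subtract the enzyme in the flow-through and washes from the input, using GFP fluorescence. Measure the eluted enzyme too.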